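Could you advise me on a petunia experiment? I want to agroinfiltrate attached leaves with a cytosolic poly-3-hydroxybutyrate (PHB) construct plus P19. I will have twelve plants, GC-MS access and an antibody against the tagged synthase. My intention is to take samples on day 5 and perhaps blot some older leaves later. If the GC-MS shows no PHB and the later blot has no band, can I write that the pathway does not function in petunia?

Neither result would justify that statement. In Nicotiana benthamiana, an active cytosolic PHB pathway can be blank on days 3–5, whereas re-infiltration on day 5 with a day-13 harvest gives quantifiable polymer. Support for the early blank is limited, and petunia may have different timing, so build a check into your experiment.

1. Divide the plants into three groups, each including pathway-free control leaves, and assay the first group on day 5.
2. That day, infiltrate the second group's leaves again with exactly the original mixture, giving the controls their own mixture again. Leave the third group alone.
3. Assay both groups on day 13, or sooner if the leaves are dying.

Either the added time or the added infiltration might matter, so omit the latter in future only if both late groups yield similar amounts. A bandless late blot cannot settle the question, since the enzymes can be undetectable under conditions that produce PHB.

If all groups are blank, run PHB-spiked petunia tissue to test the assay before blaming the construct. If either late group has PHB above its controls, write that the pathway functions.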